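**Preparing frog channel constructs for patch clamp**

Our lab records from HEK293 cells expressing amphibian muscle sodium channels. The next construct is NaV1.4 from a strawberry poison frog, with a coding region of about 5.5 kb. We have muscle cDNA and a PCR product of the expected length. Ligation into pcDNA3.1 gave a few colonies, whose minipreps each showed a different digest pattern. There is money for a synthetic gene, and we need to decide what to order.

The usual order is a gene optimized for human cells, but that version can still rearrange in *E. coli*. Optimizers aim at expression and may leave troublesome DNA features in place. Order a gene that encodes the same protein while differing as much as possible from the native DNA.

1. Sequence the cDNA PCR product directly, because bacterial clones may corrupt your reference.
2. At every position, choose the synonymous codon least like the native one. This is the essential step. Break ties away from any failed version.
3. Remove new repeats, promoter-like motifs, extreme GC content and rare-codon runs, which could cause fresh trouble.
4. Confirm the translation and minimize identity (matching bases divided by coding length), since no safe threshold is known.
5. Switch off the supplier's optimization, which would overwrite your choices.
6. Digest and fully sequence each transfection preparation, and check it after regrowth, because support for this approach is limited to closely related frog genes.
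7. Record alongside mock-transfected cells, because even intact constructs can give small currents.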